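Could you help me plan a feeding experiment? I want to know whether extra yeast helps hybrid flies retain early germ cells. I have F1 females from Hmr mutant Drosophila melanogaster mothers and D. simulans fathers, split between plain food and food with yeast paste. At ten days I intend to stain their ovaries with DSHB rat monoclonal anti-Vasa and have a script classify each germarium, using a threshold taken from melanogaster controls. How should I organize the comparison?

Change the scoring antibody first, because that matters more than anything in the script. Your monoclonal is blind to simulans Vasa, which is the only Vasa detectable in these hybrids' germaria and stage 2–3 chambers. Both diets could score near zero even if one preserves many more germ cells. Melanogaster Vasa turns up in older chambers, so the slides could still look convincingly stained.

1. Obtain a cross-reactive anti-Vasa and demonstrate that it labels germaria in pure simulans and pure melanogaster. For a rabbit polyclonal, try a 30-minute fixation in 3.7% formaldehyde and a 1:500 dilution, although not every polyclonal will work.

2. Derive the exposure and threshold from hybrid germaria, then hold them constant across diets. Hybrid ovaries can contain severalfold less simulans than melanogaster Vasa, and your proposed threshold could discard real cells.

3. Apply both antibodies to samples from each diet. Take the germaria that the cross-reactive antibody labels and calculate the share that the monoclonal leaves dark. That is its miss rate. Support for the late onset is qualitative and comes from young females of a single cross, so your age and feeding conditions need this check.

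4. Audit the script's empty calls without relying on Vasa. Traffic jam marks somatic cells, while alpha-spectrin shows spectrosomes in stem cells and cystoblasts and branched fusomes in cysts. If you count stem cells, require a spectrosome together with niche position, as a cell at the tip may already be differentiating.

5. For each diet, divide occupied germaria by total germaria scored. Name the antibody, select ovaries the same way in both groups, and say whether you included rudimentary ones.

Dissect generously, since many females may lack developed ovaries and most germaria may truly be empty. Label any monoclonal-only pilot negatives as lacking detectable melanogaster Vasa, and redo those stains before drawing conclusions about yeast.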